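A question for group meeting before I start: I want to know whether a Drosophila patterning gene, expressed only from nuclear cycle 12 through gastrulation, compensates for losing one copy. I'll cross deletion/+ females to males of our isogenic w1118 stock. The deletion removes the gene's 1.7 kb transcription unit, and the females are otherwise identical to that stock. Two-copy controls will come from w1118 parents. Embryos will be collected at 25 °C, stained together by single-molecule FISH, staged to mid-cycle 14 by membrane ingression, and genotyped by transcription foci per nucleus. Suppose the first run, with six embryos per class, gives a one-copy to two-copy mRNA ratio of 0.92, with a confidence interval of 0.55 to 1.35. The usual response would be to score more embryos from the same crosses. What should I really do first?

Your one-copy embryos and controls have different mothers, which would matter if the deletion changed what goes into the egg. But this gene is expressed only from cycle 12 through gastrulation, so there is no maternal transcript to halve. The deletion is confined to its small transcription unit, and the females otherwise match the stock, leaving little reason to suspect a background effect. A reciprocal cross would therefore buy little.

The deletion cross also yields two-copy siblings, and mistaking them for heterozygotes would push the ratio toward one. Bursting or homolog pairing can make an individual nucleus show one focus, but you are genotyping an embryo from many nuclei. A two-copy embryo should show plenty with two separate foci, so the classes should be distinguishable. X linkage would complicate that, but you know the gene's location, and your two-copy controls imply that it is autosomal. Staining together limits batch differences, and membrane ingression provides a clock that does not rely on the transcript being measured.

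What remains is imprecision. No compensation predicts 0.5 and full compensation predicts 1.0. Your interval narrowly excludes the former, but covers everything from trivial to complete compensation. Such scatter is unsurprising with six embryos per class and a rapidly changing transcript, and it is the kind of uncertainty that replication reduces. If the variance stays similar, quadrupling the sample should roughly halve the interval's width, enough to distinguish weak from strong compensation unless the answer lies midway.

I am fairly confident that the design is sound, though it is too early to trust 0.92 as the value. Score more embryos from the same crosses, aiming for about 24 per class.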